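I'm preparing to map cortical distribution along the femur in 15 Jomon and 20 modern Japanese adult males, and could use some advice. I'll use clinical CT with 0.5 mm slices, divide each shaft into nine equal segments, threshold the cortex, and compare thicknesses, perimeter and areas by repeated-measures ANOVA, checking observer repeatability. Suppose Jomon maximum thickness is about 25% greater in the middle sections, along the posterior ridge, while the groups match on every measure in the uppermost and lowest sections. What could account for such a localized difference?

The location is informative, because the posterior midshaft carries the linea aspera and, when strongly developed, the bony buttress beneath it called the pilaster. Before interpreting that, I would consider whether body size could produce your result, since you are comparing absolute dimensions. A 25% difference from simple scaling would require roughly 25% larger bones, and should also appear in perimeter and area at the ends. Your end sections match, and Jomon men were on average shorter than modern Japanese men. Correcting for size would therefore probably preserve or strengthen the contrast. Dividing each shaft proportionally also keeps the levels broadly comparable.

Thresholding is the other candidate, because burial can alter bone density and clinical CT blurs cortical edges. However, a 25% increase in a ridge roughly 8 to 10 mm thick is about 2 mm or more, whereas threshold-related errors are usually fractions of a millimetre. Such errors would also be proportionally greatest in the thin cortex near the ends, where you find no difference. Adherent sediment should be recognizable on the slices.

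The likeliest explanation is a real, more strongly developed pilaster in the Jomon femora. Bone placed posteriorly at midshaft increases resistance to front-to-back bending, which fits frequent walking, climbing and load carrying over rough ground, particularly during growth. Pull from the adductors and vasti attaching along the ridge may contribute. The shaft ends experience different loads and are more constrained by joint size and growth, so they can remain similar while the middle diverges.

You can report this as a localized structural difference consistent with greater habitual loading, although shape alone cannot separate activity from inherited form or differences in age at death. Calculating anteroposterior and mediolateral second moments of area from the same scans would sharpen the interpretation, and I would expect their ratio to be higher in the Jomon midshaft.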